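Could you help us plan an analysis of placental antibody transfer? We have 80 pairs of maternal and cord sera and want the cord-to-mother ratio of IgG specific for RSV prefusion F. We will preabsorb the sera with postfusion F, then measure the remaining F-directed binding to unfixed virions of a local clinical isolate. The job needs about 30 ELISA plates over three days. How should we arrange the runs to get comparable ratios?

Most people would coat all 30 plates together and draw them from the fridge as needed. Here that could change the antigen between runs. RSV clinical isolates are often less stable at 4 °C than at 20 °C, and a day of cold can strip a sensitive isolate of much of its prefusion signal while total F holds steady. Your titers would probably read low, and you cannot count on the error cancelling in a ratio, especially near background.

1. Plan to coat each day's plates that morning from a fresh aliquot. Use PBS for one to two hours at a controlled 20 °C, block, and add sera immediately. Avoid ice and long waits, as prefusion F also dwindles at 20 °C.
2. Validate this before spending sera. These settings are only starting points, and the conformational evidence covers just one isolate in suspension. Compare 4 °C with 20 °C at baseline, 12 hours, 24 hours and every intended holding time, including cold purification. Three-day storage needs a three-day test.
3. Read at least three wells each with AM22, giving prefusion signal P, and palivizumab, giving total signal T. After background subtraction, calculate relative retention as P/(P + T) divided by the same index at baseline.
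4. Select the schedule with the highest retention and sufficient T. Refrigerated batches are acceptable only if this supports them. If overnight coating is otherwise necessary, try sealed plates at 20 °C for the minimum time, returning to morning coating if retention is poor.
5. Put each mother and cord pair on one plate, alongside a reference serum and both control antibodies. Repeat plates whose index falls clearly below baseline.
6. Interpolate both sera against the reference curve, divide cord by maternal concentration, and summarize the ratios with a geometric mean.

This precaution concerns the virions, so store the sera as you normally would.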